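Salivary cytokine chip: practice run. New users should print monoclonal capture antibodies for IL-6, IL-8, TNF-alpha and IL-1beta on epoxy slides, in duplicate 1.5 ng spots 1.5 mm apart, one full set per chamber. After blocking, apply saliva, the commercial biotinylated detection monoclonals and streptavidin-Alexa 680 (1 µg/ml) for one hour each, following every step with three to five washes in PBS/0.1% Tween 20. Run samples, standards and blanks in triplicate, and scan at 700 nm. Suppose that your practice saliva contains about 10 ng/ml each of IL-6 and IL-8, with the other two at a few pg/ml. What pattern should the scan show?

The first question is whether anything runs out or saturates. A 1.5 ng spot holds about 10 fmol of antibody, only part of which will be active. Assuming a chamber of roughly 10 µl, 10 ng/ml supplies about 5 fmol of IL-6 and 12 fmol of IL-8. Diffusion covers only around a millimetre in an hour, so each spot collects a fraction of this. The two abundant cytokines may approach the top of their curves, which would compress quantification but leave the spots bright. Streptavidin at 1 µg/ml supplies roughly 200 fmol, comfortably more than the captured material needs. TNF-alpha and IL-1beta supply only about 0.002 fmol each, a few thousand times less.

That imbalance raises the possibility of cross-reaction in the shared chamber. IL-6 or IL-8 held on the wrong spot would be recognised by its own detection antibody in the mixture. However, making that spot look comparably positive would take cross-binding of several percent or more. These cytokines have distinct structures, and commercial monoclonals typically discriminate between them by a thousandfold or much better, with weak interactions further reduced by the washes. Even 0.1% cross-binding would correspond to only about 10 pg/ml. That could disturb a precise measurement of the scarce cytokines, but it would not change the visible pattern.

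Transfer between spots is also negligible. The capture antibodies are covalently attached, and any analyte that dissociates is diluted and has no particular affinity for a different antibody 1.5 mm away.

The scan should therefore show bright duplicate IL-6 and IL-8 spots in every saliva chamber, with the TNF-alpha and IL-1beta spots faint or indistinguishable from the blanks. The two bright pairs need not match in intensity, and the saliva should be diluted for quantification if either exceeds its top standard.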